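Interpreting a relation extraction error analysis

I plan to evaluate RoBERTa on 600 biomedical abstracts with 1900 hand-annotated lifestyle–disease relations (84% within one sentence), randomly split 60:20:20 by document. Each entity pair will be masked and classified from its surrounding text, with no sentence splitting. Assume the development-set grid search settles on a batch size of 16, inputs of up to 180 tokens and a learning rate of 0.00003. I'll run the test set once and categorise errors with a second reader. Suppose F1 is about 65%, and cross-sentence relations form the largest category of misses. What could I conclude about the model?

The 180-token limit stands out, because the model cannot link two entities that do not fit in one input. However, at roughly 35 to 45 subword tokens per biomedical sentence, that window holds about four or five sentences. Cross-sentence relations mostly join neighbouring sentences, so the limit should exclude only a few distant pairs and is unlikely to explain the category.

You could reasonably conclude that the model struggles with relations spanning sentences even when it can see both entities. Your test set should contain roughly 380 relations, about 60 of them cross-sentence. If recall is near 65%, there will be around 130 misses, of which only about 21 would be cross-sentence if these were no harder than the rest. A leading category well above that count indicates a real weakness, plausibly because such relations require resolving references and supply only 16% of the positive training examples. Report recall separately for the two kinds to show the size of the gap.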